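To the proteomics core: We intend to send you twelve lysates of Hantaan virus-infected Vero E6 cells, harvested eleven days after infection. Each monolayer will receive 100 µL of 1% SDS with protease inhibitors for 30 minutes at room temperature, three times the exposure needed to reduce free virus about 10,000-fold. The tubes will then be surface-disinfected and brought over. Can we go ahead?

Your safety margin is borrowed from a simpler material than the one you will send. Biological systems tested without their normal company often succumb to treatments that they would otherwise endure. Oxygen-poor cultures of gut lining, for example, can die in bile alone yet tolerate it alongside gut bacteria, for reasons still unknown.

Here free virus is the incomplete system, and the infected cells are what was omitted. Its kill rate overstates your margin, and we would be opening infectious tubes on an ordinary bench.

Please hold the transfer. Hantavirus-infected monolayers remain infectious after 30 minutes in unheated 1% SDS, however strongly it denatures proteins. Try the milder 0.5% NP-40 for 30 minutes, which leaves no detectable virus on the limited evidence available. Validate your complete buffer on your densest infected wells. Remove detergent by dilution and ultrafiltration, check that a small virus spike can grow in processed uninfected lysate, and culture for at least 7–9 days before immunostaining for plaques. We can accept samples once every treated replicate is negative and biosafety approval is in place.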